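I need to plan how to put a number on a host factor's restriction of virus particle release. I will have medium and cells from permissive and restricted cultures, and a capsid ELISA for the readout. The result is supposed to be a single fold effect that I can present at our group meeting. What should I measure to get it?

My ELISA will see free capsid too, so medium alone only tells me about supernatant antigen. With Vpu in HeLa cells, about 5–8-fold in medium can be about 20-fold in pellets. Results differ between labs, so I must check my system.

I'll pellet equal volumes and assay input, pellet and remainder in one buffer. Once the amounts reconcile, I'll compare pellet/input between conditions, since unequal shares separate the two ratios. I'll also measure cellular capsid to compare total production. If the ratios diverge, I'll present both with recovery.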